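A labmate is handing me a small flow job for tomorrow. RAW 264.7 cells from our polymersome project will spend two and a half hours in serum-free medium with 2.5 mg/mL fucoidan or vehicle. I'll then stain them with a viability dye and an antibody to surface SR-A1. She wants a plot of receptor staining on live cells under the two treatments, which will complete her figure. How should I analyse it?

That dose would matter if I were measuring particle uptake. It makes these cells take up more bare PEGylated polymersomes, so coated particles would need a bare comparison with and without fucoidan.

Tomorrow's readout, though, is receptor staining, and the treatment does not detectably alter surface SR-A1. Bare-particle wells would add nothing to this plot. I'll gate live single cells, subtract staining-control background and compare the medians in the ordinary way, expecting similar levels in both groups.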